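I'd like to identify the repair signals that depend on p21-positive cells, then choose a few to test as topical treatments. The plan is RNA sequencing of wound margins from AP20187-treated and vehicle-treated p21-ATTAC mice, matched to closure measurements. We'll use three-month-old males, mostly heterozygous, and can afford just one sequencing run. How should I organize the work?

Most people would wait a few days for senescence, dose the available carriers and sequence. That could spend your run on wounds with no healing difference to explain. In young males, one dose before injury slows early closure in homozygotes but not significantly in heterozygotes, and day 3 dosing has no significant effect through day 6. This isn't consistent across laboratories, so establish it locally first.

1. Give 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before wounding, including any homozygotes you have.
2. Track closure over days 1–3, comparing the drug effect directly between genotypes.
3. Harvest a separate, full-sized cohort 24 hours after dosing. Freeze half of each wound for RNA and stain the rest for p21 protein, scoring dermis and epidermis separately. Expect partial loss.
4. Keep heterozygotes if dermal depletion is clear and comparable to any homozygotes. If it's poor, try homozygotes on that regimen and switch if they deplete clearly more.

Send RNA for sequencing only from a genotype with confirmed depletion, together with its vehicle controls.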